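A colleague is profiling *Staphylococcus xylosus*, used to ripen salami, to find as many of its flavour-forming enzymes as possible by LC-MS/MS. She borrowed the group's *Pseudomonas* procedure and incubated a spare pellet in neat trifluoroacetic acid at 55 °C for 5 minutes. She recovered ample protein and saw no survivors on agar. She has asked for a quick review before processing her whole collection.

Approving lysis from yield and killing is customary, but neither measures identification depth. In the related *S. aureus*, both can look fine while acid extraction delivers roughly a third of the peptides identified after bead-beating. Whether *S. xylosus* shares this weakness needs testing.

She should first prepare triplicate acid and bead-beaten extracts from the same culture, then analyse equal amounts of digest under identical settings with match-between-runs disabled. Fully cleaved peptides, protein coverage and replicate precision should decide. If acid falls clearly short, she should bead-beat the collection.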